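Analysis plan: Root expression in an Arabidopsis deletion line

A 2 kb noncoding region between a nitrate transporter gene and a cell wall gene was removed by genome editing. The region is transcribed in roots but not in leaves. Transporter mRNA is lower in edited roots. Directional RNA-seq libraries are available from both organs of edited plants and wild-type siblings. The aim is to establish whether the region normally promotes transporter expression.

Examine coverage on each strand across the region and both adjacent genes, in both genotypes, before assigning any function. The edit may have removed a terminator while sparing its promoter. The resulting RNA could run antisense through the transporter and lower its expression, which a count table would make look like lost activation.

We will plot uniquely mapped root reads with faint intergenic signal visible, define wild-type transcript boundaries from the reads, and trace every transcript whose start survives but whose end is missing.

Stranded counts will be tested between genotypes in two shared windows, from promoter to first breakpoint and from second breakpoint to neighbor. Abundance will be calculated as reads / (window kilobases × millions of mapped reads). De novo assembly and strand-specific RT-PCR will check continuity. Leaves should lack the extension if its promoter is inactive there.

An extension into the transporter will limit our conclusion to an effect of this allele, pending a line with a restored terminator. Its absence at adequate depth will leave RNA, transcription and DNA elements as candidates. Evidence for this artifact is thin and comes from mice, so these plants must be checked directly.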